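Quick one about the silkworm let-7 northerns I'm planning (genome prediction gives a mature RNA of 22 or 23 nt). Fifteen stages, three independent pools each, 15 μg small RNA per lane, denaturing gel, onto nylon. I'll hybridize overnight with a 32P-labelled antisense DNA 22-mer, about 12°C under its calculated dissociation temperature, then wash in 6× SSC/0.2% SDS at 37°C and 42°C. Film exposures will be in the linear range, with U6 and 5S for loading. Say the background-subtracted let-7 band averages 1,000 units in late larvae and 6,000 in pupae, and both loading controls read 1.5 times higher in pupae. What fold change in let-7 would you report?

An end-labelled oligo reports how many target molecules it has paired with. Each bound probe carries the same label, so with probe in excess and film in its linear range, band intensity is proportional to the amount of let-7 on the membrane. U6 and 5S then correct for differences in how much RNA was loaded and transferred.

The uncertain last nucleotide would matter only if the probe detected the 22 and 23 nt forms with substantially different efficiencies, and their proportions also changed between stages. Here, a probe complementary to the shared 22 nucleotides makes the same 22 base pairs with either form. The extra nucleotide simply overhangs the duplex and has little effect on its stability. Overnight hybridization about 12°C below the dissociation temperature, followed by mild, high-salt washes, should retain both essentially equally. They will run as one band or a close doublet, which you can quantify together, so your 22-mer is fine.

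The raw increase is 6,000 divided by 1,000, or sixfold. Both controls indicate that the pupal lanes carry 1.5 times as much RNA, despite the nominally equal 15 μg loads. Dividing the pupal signal by 1.5 gives 4,000 units, against 1,000 in late larvae.

For the figure, normalize each lane to its own loading control before averaging, and show the spread across the three independent pools. I would report that mature let-7 is about fourfold higher in pupae than in late larvae, normalized to U6 and 5S.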